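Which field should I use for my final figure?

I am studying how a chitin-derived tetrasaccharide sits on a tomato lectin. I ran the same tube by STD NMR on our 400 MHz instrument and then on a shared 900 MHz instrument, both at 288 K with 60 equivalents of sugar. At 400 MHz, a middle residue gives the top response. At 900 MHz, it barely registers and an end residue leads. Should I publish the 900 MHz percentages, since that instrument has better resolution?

Best answer: Decide only after overlaying each off-resonance spectrum on a protein-free spectrum taken at that same field, in the same buffer, at 288 K. Turn the relaxation filter off and inspect every assigned peak for extra width and lost height.

Your bigger magnet may be erasing the best contact. Fast exchange adds a linewidth of roughly pΔω²/(πk), where p is the bound ligand fraction, Δω the binding shift in radians per second, and k the exchange rate. Your field change could multiply that contribution about fivefold. A flattened peak gives no detectable STD, so another inherits the 100%.

If the middle residue collapses selectively with lectin present, make no percentage map from that dataset. Show it as "probably involved, STD unmeasurable", and show the end residue's clear STD as a probable contact too. Peaks that were broad without lectin stay undetermined.

You can use (I_off − I_on)/I_off, scaled to the strongest proton, at 400 MHz only if those spectra pass the same inspection. I am inferring exchange from your description, so add more sugar and see whether the peaks narrow.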